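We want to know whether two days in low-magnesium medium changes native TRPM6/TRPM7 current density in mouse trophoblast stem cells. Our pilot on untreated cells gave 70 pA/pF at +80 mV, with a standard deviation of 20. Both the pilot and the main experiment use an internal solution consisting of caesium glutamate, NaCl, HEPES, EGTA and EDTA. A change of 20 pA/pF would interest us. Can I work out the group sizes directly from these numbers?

Yes, you can. Pilot amplitudes mislead when they are recorded without nucleotide and MgATP is then added for the real experiment, because native TRPM6 gives only partial protection and 5 mM removes about two thirds of the current. Your pipette contains no MgATP at either stage, so there is no loss to allow for.

Use the ordinary calculation for two independent groups. For 80% power at a two-sided 5% significance level, n is approximately 16 × (SD/difference)^2 per group. With both values at 20 pA/pF, that gives 16, or 17 with the small-sample correction. Aim for about 20 usable cells per group, since a pilot standard deviation is itself uncertain.

Spread the recordings over several independent cultures, alternate treated and untreated dishes each day, and account for culture in the analysis. If cultures differ appreciably, add more of them. Use the same recording bath for both groups, read the outward current at +80 mV after full development, at around 400 seconds, and divide by capacitance. Then report the difference with its confidence interval.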